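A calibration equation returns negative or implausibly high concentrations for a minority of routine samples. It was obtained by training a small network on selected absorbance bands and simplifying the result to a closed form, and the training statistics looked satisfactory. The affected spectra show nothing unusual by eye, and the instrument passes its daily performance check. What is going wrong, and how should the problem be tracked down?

Most likely the simplified equation contains a term that blows up, such as a reciprocal, tangent, exponential or logarithm. It can match the network over the training data yet diverge just beyond them, so an ordinary spectrum gives an absurd result.

Run the affected spectra through both the equation and the original network. If only the equation fails, evaluate it term by term, looking for near-zero denominators or extreme values. Replace the offending function with a low-order polynomial or bounded alternative, then refit the coefficients.

If both fail, the samples probably lie outside the calibration. Compare each band with its training range and check Mahalanobis distance, since individually normal absorbances can form an unfamiliar combination. Subtracting the nearest calibration spectrum may expose an interferent or baseline shift that the daily check cannot detect. Add such samples, with reference values, and retrain. If the failures cluster by operator or date, check sample preparation and preprocessing first.

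Test the revised equation itself on independent samples, including some like those that failed, and fall back on partial least squares if it stays unstable. Meanwhile, flag out-of-range inputs for reference analysis and recheck a few plausible results too, because the same fault can cause smaller, unnoticed errors.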